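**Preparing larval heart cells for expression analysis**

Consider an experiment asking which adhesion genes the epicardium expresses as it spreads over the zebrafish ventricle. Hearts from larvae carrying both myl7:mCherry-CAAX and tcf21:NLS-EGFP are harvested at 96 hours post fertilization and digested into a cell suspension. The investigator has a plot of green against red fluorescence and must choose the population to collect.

Events showing both colors arise from doublets, but also from single ventricular epicardial cells with faint mCherry signal. Discarding them all depletes ventricular epicardium and probably leaves the outflow tract over-represented, a shift that general epicardial markers cannot detect.

Before choosing a gate, locate double-positive cells in intact, stage-matched hearts, using individual confocal sections sensitive to dim red. If they are epicardial, collect them along with the other live, EGFP-positive singlets. The evidence is confined to this reporter pair and age, so image other lines and stages before applying the same gate.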